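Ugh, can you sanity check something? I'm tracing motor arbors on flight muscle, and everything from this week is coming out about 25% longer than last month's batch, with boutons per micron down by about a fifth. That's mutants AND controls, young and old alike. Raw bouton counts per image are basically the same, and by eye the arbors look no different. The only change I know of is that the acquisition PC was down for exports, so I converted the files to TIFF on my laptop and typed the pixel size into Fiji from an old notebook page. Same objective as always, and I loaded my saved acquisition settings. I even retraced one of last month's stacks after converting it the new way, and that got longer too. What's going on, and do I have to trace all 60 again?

The pixel size you typed in is almost certainly about 25% too large, and you shouldn't need to retrace. Multiplying lengths by 1.25 with unchanged counts multiplies boutons per micron by 0.8, exactly your drop of a fifth. The old stack getting longer pins it on the conversion. The notebook value probably belongs to a different zoom or frame size.

To confirm, open an original microscope file through Bio-Formats and compare its pixel width, height and z step with your TIFF under Image > Properties. Trust the original metadata, and expect a typed-to-true ratio near 1.25. Check that the dimensions in pixels match too, in case the conversion resized anything. If the metadata are missing, image a stage micrometer with your saved settings.

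For 2D tracings, multiply each length by the true pixel size divided by the typed one, and divide boutons per micron by that same factor. Use the exact ratio rather than 0.8. Areas need the factor squared, and counts stay as they are.

For 3D tracings, a single factor only works if all three axes were off equally. Otherwise, export the traces as SWC, rescale x, y and z separately, and recompute the lengths. Do check the z step, because TIFF conversion can lose it. Saved traces often keep their old calibration, so correcting the image alone may not update them. Also rerun anything that used a cutoff in microns, such as minimum branch length or Sholl spacing.

Try the correction first on the stack you traced twice. If it matches last month's value within your usual tracing error, apply it to all the affected files, keeping the uncorrected numbers in a separate copy. Next time the export PC is down, import the originals directly with Bio-Formats so the calibration comes along.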